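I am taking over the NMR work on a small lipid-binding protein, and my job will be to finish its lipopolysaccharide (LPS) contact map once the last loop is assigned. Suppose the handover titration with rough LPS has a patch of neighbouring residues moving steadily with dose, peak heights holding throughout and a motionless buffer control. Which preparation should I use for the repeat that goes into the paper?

I'd keep the same one. I would reach for smooth LPS if I were starting blind on something like E. coli LptC, where it produces mappable shifts and rough LPS can fail to show binding at all. But clustered, dose-dependent movement with preserved intensities and a clean control is exactly what a map needs. With that in hand, I have no missing signal to recover, and switching would only introduce another ligand. I'll repeat the rough LPS titration under the same conditions and add the loop residues to the analysis.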